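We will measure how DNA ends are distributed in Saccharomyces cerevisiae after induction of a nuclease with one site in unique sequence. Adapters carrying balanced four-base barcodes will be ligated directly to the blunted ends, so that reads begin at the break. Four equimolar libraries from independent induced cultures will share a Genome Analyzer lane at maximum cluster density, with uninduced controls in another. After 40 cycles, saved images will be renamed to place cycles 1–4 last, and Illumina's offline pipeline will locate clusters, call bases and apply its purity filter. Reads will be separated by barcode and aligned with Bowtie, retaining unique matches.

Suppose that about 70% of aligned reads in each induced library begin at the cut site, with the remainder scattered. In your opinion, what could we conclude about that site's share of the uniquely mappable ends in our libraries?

Let's follow a cut end through to the count. It receives a barcode, forms a cluster, and is read as four barcode bases followed by genomic sequence. Across the lane, the first four cycles are balanced, which is just what the software needs to tell neighbouring clusters apart. From cycle five, most clusters read one of only two sequences, the left or right flank of the break.

Now we rename the images. The pipeline locates clusters from the earliest cycles it is given, so we have removed the diverse ones and handed it cycles in which most clusters light up in the same one or two channels. At maximum density, neighbours from the same flank can merge into one object or be poorly located. If they carry different barcodes, the mixed barcode calls can then lose that read at sorting too. A scattered end usually differs from its neighbours and is more easily resolved. The loss therefore falls preferentially on cut-site molecules, before Bowtie ever sees them.

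How much would it matter? As a rough illustration, if cut-site clusters are recovered three quarters as efficiently as others, an observed 70% means a true 76%. At half the efficiency, it means 82%. We cannot fix the factor from these data, but a crowded lane dominated by two sequences makes appreciable loss likely. The four libraries share the lane and the bias, so their agreement is no reassurance, and the diverse uninduced lane does not calibrate it.

We can conclude that the site is the dominant source of mappable ends, but 70% probably underestimates its share. We should reprocess the saved images in their original order, locating clusters on the balanced barcodes, and compare cut-site and scattered counts. For a firm percentage, we should rerun at lower density with a diverse spike-in.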